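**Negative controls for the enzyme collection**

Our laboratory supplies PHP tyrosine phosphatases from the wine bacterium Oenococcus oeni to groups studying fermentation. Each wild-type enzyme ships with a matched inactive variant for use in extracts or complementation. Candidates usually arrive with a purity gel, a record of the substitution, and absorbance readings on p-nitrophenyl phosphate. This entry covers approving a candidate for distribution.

1. **Require a test on the phosphorylated partner kinase before labeling anything inactive.** A variant lacking a metal-binding histidine can be blank on p-nitrophenyl phosphate and phosphopeptides yet resemble wild type on the kinase at an endpoint. Recipients could mistake its effects for scaffolding. This behavior is thinly documented, so judge each enzyme individually.

2. **Obtain several variants.** Include alanine at the catalytic arginine of motif III, since it is the preferred candidate for a complete loss of activity. It still needs testing.

3. **Purify the kinase's catalytic domain from E. coli.** It can be recovered already autophosphorylated, which you should confirm by blot.

4. **Establish conditions with wild type.** Begin with 5 µg of each protein in 50 µl, at pH 8 with 1 mM manganese chloride, for two hours at 37°C. Adjust pH and metal as needed, because poor conditions make every variant look inactive.

5. **Run candidates beside three controls.** Wild type shows that the reaction works, a tube without enzyme sets the baseline, and EDTA checks metal dependence.

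6. **Probe for phosphotyrosine and total kinase.** Divide the first signal by the second to correct for loading, then divide by the corresponding baseline ratio. This gives the fraction remaining.

7. **Approve only folded variants that leave this fraction near one.** Long incubation exposes slow enzymes but hides rate differences, so rank any active variants using less enzyme and earlier samples.

8. **Enclose guidance for complementation.** Users should compare the variant with wild type and check protein levels and kinase phosphorylation in cells, since poor expression also prevents rescue. Failure despite normal expression indicates a probable need for catalysis. Rescue with persistent hyperphosphorylation favors a noncatalytic function.

9. **Mark the stock as provisional if its natural substrate is unknown.** Send several independent active-site variants, so that no conclusion rests on a single unverified control.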